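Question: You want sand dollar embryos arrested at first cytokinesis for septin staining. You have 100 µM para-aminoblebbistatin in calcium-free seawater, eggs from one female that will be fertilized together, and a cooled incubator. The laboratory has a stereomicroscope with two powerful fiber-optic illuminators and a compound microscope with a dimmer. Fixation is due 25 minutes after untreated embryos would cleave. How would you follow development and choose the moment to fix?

Model answer: Poor synchrony is the obvious concern, but one female's eggs, fertilized together, should develop closely enough in step.

The more consequential choice is how to monitor something that is being held still by a chemical. Such a pause lasts only while the chemical works, and the illumination used to inspect a specimen can also alter the molecules in it.

In purple sea urchin embryos, 5–7 minutes of intense white fiber-optic light can lift a para-aminoblebbistatin block with the drug still present, even though it is described as photostable. Inactivation is the probable reason, but warming has not been ruled out. For sand dollars this is a suspicion to test. If it holds, waiting at the brightly lit stereomicroscope would restart constriction, and septin in active furrows would be mistaken for septin in arrested cells.

I would therefore add the drug well before cleavage, adjusting the urchin's 60-minute lead to this species' pace, and keep the culture in the dark incubator. Solvent-treated siblings would serve as my clock. Any inspection would use a disposable 200–300 µL sample, viewed briefly with the compound microscope dimmed. To test the suspicion, I would light a spare sample at full power for 5–7 minutes, monitor its temperature, and compare furrowing with equally warm treated siblings kept dark. The embryos for staining would stay unexposed and be fixed under dim light.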